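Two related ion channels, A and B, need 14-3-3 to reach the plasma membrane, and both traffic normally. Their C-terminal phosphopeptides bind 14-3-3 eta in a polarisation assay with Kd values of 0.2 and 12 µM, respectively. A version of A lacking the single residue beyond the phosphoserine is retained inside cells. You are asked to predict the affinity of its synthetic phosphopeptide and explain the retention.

Question 1. Will shortened A bind more weakly than B?

Answer. It probably will not. Start from A and allow a loss of about 3- to 25-fold, giving 0.6 to 5 µM. Even the weak end is tighter than B. The factor is only a first guess drawn from few motifs, so check it by titrating about 10 nM labelled phosphopeptide with 1 nM to 100 µM eta.

Question 2. Why does retention exaggerate the affinity loss?

Answer. Cells must add and maintain the phosphate that a synthetic peptide already carries, and the deletion can impair both processes. At an excess partner concentration P, the bound fraction is approximately f × P/(Kd + P), with f the phosphorylated fraction. If each term falls threefold, occupancy falls ninefold and can resemble a knockout.

Question 3. What else must you measure to explain the phenotype?

Answer. Measure phosphorylation directly. Compare intact and shortened A in kinase reactions stopped well before completion. Then estimate cellular f with phosphate-affinity gels, using phosphatase treatment and a serine-to-alanine mutant as controls.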